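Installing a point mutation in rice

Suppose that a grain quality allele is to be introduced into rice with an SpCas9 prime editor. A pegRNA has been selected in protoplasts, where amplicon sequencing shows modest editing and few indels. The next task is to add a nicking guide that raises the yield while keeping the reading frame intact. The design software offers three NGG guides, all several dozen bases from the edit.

Those guides also nick unedited DNA, so both strands can be cut at once, producing indels. First scan the edited sequence, on the strand opposite the pegRNA protospacer, for 20-base targets followed by either NGG or NAG. Keep those whose protospacer or PAM depends on the edit. These PE3b guides nick mostly after editing. Including NAG roughly doubles the candidates, and its weak recognition by SpCas9 can suffice. Evidence for NAG is thin, so require better editing than the pegRNA alone gives, with acceptable indels. Keep the distant guides as fallbacks.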